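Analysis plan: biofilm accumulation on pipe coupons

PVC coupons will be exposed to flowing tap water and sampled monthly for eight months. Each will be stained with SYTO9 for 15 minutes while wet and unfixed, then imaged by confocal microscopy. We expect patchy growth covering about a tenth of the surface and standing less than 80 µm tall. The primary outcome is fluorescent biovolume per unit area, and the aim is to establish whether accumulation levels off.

Even sparse, thin biofilms can contain clusters that stain only on the outside, so biovolume can stay flat while cells multiply severalfold. Before interpreting any trend, we will inspect XZ and YZ sections through each month's largest clusters for dark cores. We will also split every coupon and measure cell counts and intracellular ATP per area on the unimaged piece. If these rise while biovolume stays flat and clusters look hollow, we will base the trend on counts and ATP and report biovolume as a lower bound. An unchecked plateau will be considered inconclusive.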